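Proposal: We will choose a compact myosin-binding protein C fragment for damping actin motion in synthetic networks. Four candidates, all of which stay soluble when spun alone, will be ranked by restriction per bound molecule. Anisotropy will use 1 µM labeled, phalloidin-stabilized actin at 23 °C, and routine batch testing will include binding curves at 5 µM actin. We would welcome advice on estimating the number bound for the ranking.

Review: Aggregated protein masquerading as bound protein is the usual objection to pelleting data, but your candidates do not sediment alone. My concern is that the handiest calibration comes from a more concentrated system than the one you will interpret. Empirical constants need not survive dilution, and if they fail unequally among candidates, a ranking can reverse.

Your batch curves are such a calibration. For unknown reasons, a fragment of this protein can occupy 1 µM actin at roughly half the level forecast from 5 µM, although a relative follows the forecast. Such a candidate would receive half its deserved score, and you might discard your best damper. There is too little evidence to guess which candidate is vulnerable.

Please therefore measure occupancy for all four at 1 µM actin, with the label, phalloidin, buffer and temperature used for anisotropy. Scale 40 µl reactions up to 200 µl to keep the pellets measurable, and span every fragment concentration in the titration. Depletion must still be accounted for, but that calculation cannot substitute for these spins. Rank each candidate using its own matched occupancies.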